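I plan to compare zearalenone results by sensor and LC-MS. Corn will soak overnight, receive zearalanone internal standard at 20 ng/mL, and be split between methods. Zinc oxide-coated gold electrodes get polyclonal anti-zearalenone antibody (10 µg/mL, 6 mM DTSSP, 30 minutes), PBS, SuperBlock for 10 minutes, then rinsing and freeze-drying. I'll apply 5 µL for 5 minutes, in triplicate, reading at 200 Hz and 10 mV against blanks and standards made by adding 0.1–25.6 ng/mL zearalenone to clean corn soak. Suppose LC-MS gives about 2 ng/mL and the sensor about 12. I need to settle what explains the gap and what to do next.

I start with what the sensor responds to, which is anything that binds at the antibody layer and changes the interfacial impedance. It cannot identify the molecule. LC-MS separates compounds by retention and mass, so I want to know what is in the samples but missing from the sensor standards.

The internal standard fits that description, because it goes in before the split. Zearalanone is zearalenone with one double bond reduced, and a polyclonal anti-zearalenone antibody is very likely to bind it substantially. At 20 ng/mL it is ten times as abundant as the analyte. To explain the extra 10 ng/mL, it needs roughly 50% cross-reactivity, which is entirely plausible for so close an analogue. The blanks and standards contain only clean soak and added zearalenone, so nothing cancels it. Even toxin-free corn would then read around 10 ng/mL.

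I also wonder about other mycotoxins, but aflatoxin B1 and deoxynivalenol are structurally unrelated and should bind this antibody negligibly. Blocking and calibration in corn soak should limit their nonspecific effects, along with those of the general matrix. Natural relatives such as zearalenols could contribute, but they would need to be several times as abundant as the parent toxin, which is much less likely than interference from an analogue known to be present.

My reading is that the sensor is detecting the zearalanone, and that the LC-MS value of about 2 ng/mL is the one to trust. I would split the soak first and add internal standard only to the LC-MS portion. To confirm, I would run clean soak with and without 20 ng/mL zearalanone, expecting roughly 10 ng/mL apparent zearalenone from the spike alone, and rerun the unspiked sample, expecting about 2. I would not simply subtract 10 from existing results, since the two compounds compete for sites on a nonlinear response curve.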